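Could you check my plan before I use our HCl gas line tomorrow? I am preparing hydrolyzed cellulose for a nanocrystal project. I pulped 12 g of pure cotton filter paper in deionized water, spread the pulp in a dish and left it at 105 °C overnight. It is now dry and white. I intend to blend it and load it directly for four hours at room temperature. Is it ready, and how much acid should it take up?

Yes, you can go ahead. An overnight spell in the oven is a concern when cellulose has been heated with urea and phosphate and then enters the gas unwashed. Leftover urea or its decomposition products appear to make such material blacken irreversibly, so it needs two to three days of curing, until its mass nearly stops falling.

Your dish held only cotton and water. There is no urea to decompose, and clean cellulose tolerates HCl gas at room temperature. Extra days of heating would gain you nothing.

Blend the pulp and leave it in room air to regain some moisture, with about 6% being enough. Weigh it, load the reactor and make your normal leak check. Then hydrolyze at about 1.1 bar HCl for the four hours you planned. Plain cellulose retains about 0.07–0.08 g of HCl per gram, so expect roughly 0.9 g for your batch.

Afterward, flush the gas through the scrubber before opening the vessel. Wash the acid out of the solid and continue with your usual dispersion procedure.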